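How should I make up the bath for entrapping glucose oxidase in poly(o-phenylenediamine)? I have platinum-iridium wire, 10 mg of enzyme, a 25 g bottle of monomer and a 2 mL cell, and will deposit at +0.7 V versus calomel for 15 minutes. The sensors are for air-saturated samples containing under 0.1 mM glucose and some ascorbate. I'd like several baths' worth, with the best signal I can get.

Oxygen shortage is the usual fear with oxidase sensors, but your aerated samples hold too little glucose for that to matter much.

The important choice arises because a scarce ingredient must be captured by a plentiful one as it solidifies. It's natural to dilute the plentiful one to improve the odds. Yet that can yield an intact coating with far less inside, perhaps because precipitation does much of the capturing.

If you stretched your oxidase by using only a few millimolar monomer, you could spend it all on well-sealed wires too insensitive for your samples.

Be generous with monomer and sparing with enzyme, since loading can follow monomer concentration and isn't predicted by their ratio. Start at 300 mM, near saturation, with 1 mg/mL oxidase. That gives you five baths, and should be as sensitive as 5 mg/mL. Dropping to 10 mM, by contrast, can cost a factor of about fifty without noticeably changing ascorbate blocking. Experience varies between labs, so give one bath to a lower monomer concentration, coat several wires from each, and compare their glucose slopes before making the rest.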